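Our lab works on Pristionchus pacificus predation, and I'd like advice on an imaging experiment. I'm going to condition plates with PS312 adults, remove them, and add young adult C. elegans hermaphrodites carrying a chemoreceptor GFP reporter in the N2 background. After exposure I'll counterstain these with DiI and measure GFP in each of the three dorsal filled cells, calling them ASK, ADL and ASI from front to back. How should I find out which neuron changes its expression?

Use those names in that order. Naming by position goes astray when the C. elegans order is carried over to P. pacificus itself, whose similar dorsal trio is most likely ADF, ASK and ADL. Your Pristionchus only condition the plates. The animals under the objective are C. elegans, so the standard map applies.

1. Put age-matched reporter worms on conditioned and unconditioned plates for the same length of time, with equal food.
2. Stain both groups by your normal DiI protocol and let them clear excess dye on seeded plates.
3. Collect red and green stacks through the head, keeping the settings fixed and the GFP below saturation.
4. With the treatment hidden, outline the three dorsal cell bodies in the red channel and label them ASK, ADL and ASI, anterior to posterior.
5. Measure the background-subtracted GFP within each outline.

Repeat with independently conditioned plates, and report the difference between exposed and control animals for each of the three named neurons.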